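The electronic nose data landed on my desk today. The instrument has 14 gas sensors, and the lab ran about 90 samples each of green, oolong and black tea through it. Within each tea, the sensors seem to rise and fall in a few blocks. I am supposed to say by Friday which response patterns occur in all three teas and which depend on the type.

I should fit one component model to all three teas, standardized separately, with some loading columns forced to be identical. Holding the total number of components fixed, I'll go from none shared to all shared and track explained variance. If tying another column costs almost nothing, that supports sharing it. Separate PCAs each absorb their own noise, so identical patterns often miss a congruence of .95, even when rotated for maximal agreement. A .89 would settle little. The joint approach is untested with so few groups, so I'll also try it on simulated data.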